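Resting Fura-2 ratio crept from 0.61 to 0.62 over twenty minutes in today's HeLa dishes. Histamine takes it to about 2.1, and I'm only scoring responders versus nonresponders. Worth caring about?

No. A drift of 0.01 is less than 1% of your histamine response, so it won't change which cells count as responders.

Use each cell's average over the 30 to 60 seconds before histamine as its baseline, apply the same threshold to every dish (a rise of 0.2 is reasonable), and carry on.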